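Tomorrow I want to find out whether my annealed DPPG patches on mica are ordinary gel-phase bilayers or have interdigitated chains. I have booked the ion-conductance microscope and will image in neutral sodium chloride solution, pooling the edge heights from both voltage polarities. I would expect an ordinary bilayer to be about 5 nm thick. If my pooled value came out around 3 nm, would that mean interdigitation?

Thinking it through, I could not conclude that. An ordinary DPPG bilayer on mica is expected to average near 3 nm at +100 and −100 mV. The lipid and mica differ in charge, which makes apparent height depend on bias. Pooling does not cancel the error, probably because the pipette stands furthest from a nearly neutral surface and closer for either sign of charge.

I will keep the polarities separate and scan one edge at +100, −100 and +100 mV, pipette relative to bath, with 2–5 minutes after each change. A reversible shift at the mica step alone would indicate the artifact, and no recovery would suggest drift or a changing patch. Even agreement would not settle it, since both readings can be low.

The +100 mV scan should come within about 1 nm for an ordinary bilayer, but a structural claim needs better. I will base mine on a step between stacked DPPG layers or, failing that, on AFM in the same buffer at about 100 pN, compared with the expected molecular height.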